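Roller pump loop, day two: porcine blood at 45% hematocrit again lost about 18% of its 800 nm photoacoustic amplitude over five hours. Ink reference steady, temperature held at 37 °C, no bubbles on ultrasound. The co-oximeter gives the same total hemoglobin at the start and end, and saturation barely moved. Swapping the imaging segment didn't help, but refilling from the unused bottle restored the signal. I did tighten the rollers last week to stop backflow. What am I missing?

My best bet is hemolysis from the tightened rollers. A co-oximeter counts hemoglobin both inside and outside the cells, so total hemoglobin and saturation can stay unchanged while the pump breaks them up. In concentrated blood, though, near-infrared photoacoustic amplitude can fall roughly in proportion to the fraction of cells lysed. Free hemoglobin still absorbs, and the reason for the drop is unsettled, but reduced scattering may mean less light is absorbed near the surface. An 18% loss would suggest something like 15 to 20% lysis, which is a lot even for a tight pump, so confirm it first.

Spin a sample from the used loop beside one from the bottle, at about 1,500 g for ten minutes or in hematocrit capillaries. Red plasma and a lower packed cell volume in the loop sample confirm lysis. If it explains the whole loss, expect your 45% hematocrit to have fallen to roughly 37%. Faint pink takes very little, so measure plasma hemoglobin if you can. The size of the effect may differ with your blood and transducer, so freeze and thaw some blood, mix it with intact blood to the same lysed fraction, and image that.

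If it is lysis, back the rollers off until they are barely occlusive. A usual setting lets a saline column about 75 to 100 cm high fall roughly 1 cm per minute with the pump stopped. Replace the pump tubing, remove narrow connectors and kinks, and use wider tubing at lower speed for the same flow. If backflow returns, lower the downstream pressure by dropping the outlet or shortening narrow sections.

If the plasma is clear or only faintly pink, consider cells settling in the reservoir or being trapped in small clots, leaving thinner blood in circulation. That only fits if your co-oximeter samples came from elsewhere or were mixed first, so sample right at the imaging segment. Gentle reservoir mixing and adequate anticoagulant are the fixes. The other candidate is five hours at 37 °C changing cell shape and aggregation. Keep an unpumped aliquot equally warm next run, and mix and image it at the end. If it fades too, use fresher blood and shorter runs.

Should the loss persist, pump only during acquisitions and change the blood every hour or so, or switch to a syringe pump or gravity feed.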